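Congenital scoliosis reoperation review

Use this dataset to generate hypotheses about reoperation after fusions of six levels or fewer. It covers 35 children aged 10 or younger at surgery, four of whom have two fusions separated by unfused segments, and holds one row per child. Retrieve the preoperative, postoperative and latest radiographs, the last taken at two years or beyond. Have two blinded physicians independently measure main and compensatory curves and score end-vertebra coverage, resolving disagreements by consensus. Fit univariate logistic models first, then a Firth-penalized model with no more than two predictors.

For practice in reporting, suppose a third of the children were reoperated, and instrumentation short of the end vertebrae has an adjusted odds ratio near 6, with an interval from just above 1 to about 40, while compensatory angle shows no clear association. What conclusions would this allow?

We have about 12 reoperations for two predictors, or six events each. Firth's penalty reduces small-sample bias, but information is scarce, as the roughly fortyfold interval shows.

Could the four children with two fusions drive the result? They count once each, but have more construct ends at which to fall short or fail. Let's sketch a compatible table, with 8 of 14 reoperated after short instrumentation and 4 of 21 after full coverage, giving a crude odds ratio of 5.7. If all four were short and reoperated, removing them still leaves 2.8. They could shift the size and nominal significance, which a refit without them would show, but reversal is unlikely.

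We should also compare two years of minimum follow-up with the several years of growth remaining. Some reoperations are still to come, but explaining a sixfold odds ratio would take markedly longer observation of the short constructs, and nothing given suggests that.

We can report that stopping short of the end vertebrae was associated with higher odds of reoperation, with a magnitude anywhere from negligible to very large. That is a reasonable hypothesis for a larger cohort, without establishing that longer fusion prevents reoperation. The compensatory angle result is inconclusive, since 12 events could easily miss a moderate effect.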